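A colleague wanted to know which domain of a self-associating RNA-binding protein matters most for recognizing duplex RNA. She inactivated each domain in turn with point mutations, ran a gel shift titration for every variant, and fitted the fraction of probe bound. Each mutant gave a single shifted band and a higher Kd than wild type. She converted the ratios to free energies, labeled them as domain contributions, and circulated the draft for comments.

The fits support weaker apparent binding, but the energy labels are premature because nothing shows what the bands contain. Inactivating a domain can change how such a protein assembles, giving a larger, slower complex even as affinity falls. A multimer can run as one sharp band, so she may be comparing several mutant molecules per RNA with one wild-type molecule.

She should first rerun the mutants beside low and high concentrations of wild type. Slower migration would be a warning, although charge and shape also influence it. The essential addition is gel filtration of each complex at three or more protein concentrations across the transition, with immunoblotted fractions and separate RNA-only and protein-only runs. An upward drift in mass suggests multimerization. Light scattering can settle uncertain compositions.

The effect does not occur in every protein, so her numbers may survive. She can keep ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] wherever stoichiometry is unchanged. The other entries should become apparent Kd values with sizes, cross-checked against deletion constructs verified to be monomers.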